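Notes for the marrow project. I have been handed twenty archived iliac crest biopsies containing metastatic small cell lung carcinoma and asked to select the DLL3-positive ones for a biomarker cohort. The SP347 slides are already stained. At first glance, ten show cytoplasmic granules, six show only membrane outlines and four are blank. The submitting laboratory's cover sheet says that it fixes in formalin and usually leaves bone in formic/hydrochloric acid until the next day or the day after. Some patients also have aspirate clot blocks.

I could count sixteen positives if acid only removed antigen. But 24 to 48 hours in this mixture can also give negative cells membranous SP347 staining, even after formalin fixation. The six outlined cases are therefore the main risk to the cohort.

I will first get the decalcifier composition and actual exposure for every block. Then I will record cytoplasmic and membranous staining separately, since real expression is typically granular and cytoplasmic. If that pattern is confirmed in the ten, they can go in, although their intensity may be understated.

Any membranous-only case with prolonged exposure will be "indeterminate, possible decalcification artefact", however extensive the staining. It stays out of the positive set without being called negative, because true signal may have been erased. For the same reason, the blank slides could conceal low expression.

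Restaining those blocks would achieve nothing. I will cut fresh sections from the clot blocks, provided they contain tumour and were formalin-fixed without decalcification. Otherwise I need other undecalcified or validated, gently decalcified tumour, ideally from the same lesion.

The evidence rests on a few cell lines and gives no false-positive rate in tissue, so I should test this laboratory's process. I will put known negative, low-expressing and higher-expressing material through it in replicate at the actual exposure times, with matched material given only 24 hours in neutral buffered formalin. The acid-treated negative matters most, because routine controls cannot expose false staining caused by decalcification.

Two of us will check localisation and calculate H-scores as 1 × percent weak + 2 × percent moderate + 3 × percent strong, giving 0 to 300. I will accept the process only if negatives stay negative, low expressers remain detectable, the pattern is preserved and shifts are comparable to replicate and reader variation. For future biopsies, I will suggest validating the gentler formic acid/sodium formate.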